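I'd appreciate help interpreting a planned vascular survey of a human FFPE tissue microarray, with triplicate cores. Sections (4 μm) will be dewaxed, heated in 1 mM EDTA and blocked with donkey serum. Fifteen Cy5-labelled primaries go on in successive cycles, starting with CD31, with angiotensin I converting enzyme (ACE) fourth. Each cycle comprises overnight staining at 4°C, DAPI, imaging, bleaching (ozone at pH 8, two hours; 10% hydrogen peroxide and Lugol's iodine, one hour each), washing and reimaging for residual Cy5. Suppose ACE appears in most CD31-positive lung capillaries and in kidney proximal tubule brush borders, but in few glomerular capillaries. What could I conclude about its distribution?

ACE is stained after three rounds of oxidative bleaching, so epitope damage is worth considering. However, lung capillaries and proximal tubules go through the same treatment and still stain, with the tubules lying right beside the glomeruli. Damage would have to be selective for glomerular ACE to create this pattern, which is unlikely. General fading could hide weak staining, but would preserve the ranking. Your post-bleach images also cover carryover from CD31.

You could conclude that ACE differs between vascular beds, being widespread in lung capillary endothelium and low or undetectable in most glomerular capillaries. In these kidney samples, its prominent location is the proximal tubule brush border, matching established ACE biology.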